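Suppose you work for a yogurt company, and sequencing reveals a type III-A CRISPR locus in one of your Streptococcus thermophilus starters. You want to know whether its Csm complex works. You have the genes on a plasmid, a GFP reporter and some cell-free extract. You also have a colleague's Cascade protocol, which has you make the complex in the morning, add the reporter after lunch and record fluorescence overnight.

Notice that wait until after lunch. It strengthens Cascade repression, but it can erase repression by a working Csm complex. So put all your plasmids in together and start reading immediately. Aim several guides early in the GFP transcript, because a late site may show nothing. Subtract the extract-only blank from each endpoint, then divide targeting by nontargeting. A ratio well below one indicates repression, while a ratio near one is inconclusive. The evidence is thin and your species may differ, so compare both schedules with a working guide before adopting any wait.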